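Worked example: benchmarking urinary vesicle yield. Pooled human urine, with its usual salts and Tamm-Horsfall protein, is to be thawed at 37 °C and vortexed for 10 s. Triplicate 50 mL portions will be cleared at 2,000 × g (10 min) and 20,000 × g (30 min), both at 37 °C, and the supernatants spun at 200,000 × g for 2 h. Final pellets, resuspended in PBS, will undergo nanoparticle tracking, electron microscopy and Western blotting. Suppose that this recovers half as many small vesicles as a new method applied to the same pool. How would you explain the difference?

Let's follow the vesicles through the tubes and ask where half could go. We assume that the clearing spins leave small vesicles in suspension, which largely holds for free ones. But urine contains Tamm-Horsfall protein, typically tens of milligrams per litre, and urinary salts encourage its long filaments to form a mesh. Freezing and thawing promote aggregation too. Thawing at 37 °C and vortexing help redissolve precipitated salts and loosen sediment, but neither reliably dismantles the polymer, and nor does spinning warm. Our 50 mL therefore holds roughly a milligram or more of sticky network, which sediments substantially at 20,000 × g and carries entangled vesicles into a pellet we discard. With that much network, losing half is quite plausible.

Could we lose them later? Two hours at 200,000 × g should collect most free vesicles, and although tube walls take some, adsorption is unlikely to take half from this volume of protein-containing fluid. Resuspension matters more, because PBS keeps the remaining Tamm-Horsfall protein aggregated, so a clump of vesicles may be counted as one particle. That would lower the tracking count while largely sparing the total marker signal on a blot.

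We should also ask whether the new method counts protein aggregates as vesicles. Tracking cannot distinguish them, but a matching twofold difference in CD9 or TSG101 per starting urine volume, with vesicles visible by microscopy, would argue against that.

Our likeliest explanation is that the reference protocol throws away vesicles trapped in Tamm-Horsfall protein, chiefly in the 20,000 × g pellet, so the comparison flatters the new method. We should keep both clearing pellets, treat them with DTT at roughly 200 mg/mL for 10 minutes at 37 °C, dilute, clear again and ultracentrifuge the released material. We can blot for TSG101 or ALIX, since reduction can destroy tetraspanin epitopes. Adding that fraction back should close much of the gap and give us a fair benchmark.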